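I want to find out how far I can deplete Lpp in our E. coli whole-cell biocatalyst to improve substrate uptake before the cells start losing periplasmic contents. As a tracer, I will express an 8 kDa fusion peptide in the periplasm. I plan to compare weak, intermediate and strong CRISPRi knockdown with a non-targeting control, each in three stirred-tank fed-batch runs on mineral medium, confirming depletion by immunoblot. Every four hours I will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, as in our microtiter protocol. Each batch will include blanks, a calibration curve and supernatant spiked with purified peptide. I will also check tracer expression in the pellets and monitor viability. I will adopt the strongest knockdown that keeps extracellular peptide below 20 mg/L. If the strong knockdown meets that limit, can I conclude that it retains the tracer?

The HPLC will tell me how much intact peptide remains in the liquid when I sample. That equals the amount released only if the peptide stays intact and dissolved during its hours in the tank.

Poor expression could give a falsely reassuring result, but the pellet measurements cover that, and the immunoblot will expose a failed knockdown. The spiked supernatant tests recovery of free peptide, but will escaped tracer be free? Lpp ties the outer membrane to the cell wall, so depleting it encourages vesicles to bud off with periplasm inside. These would stay in the supernatant when I pellet the cells. Acid might not open them, and clarification could then discard their contents while the spike is recovered perfectly. That loss would probably be greatest with the strongest knockdown, in cells that remain viable. Success in microtiter plates does not exclude it, since the medium and growth conditions differ.

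So no, a reading below 20 mg/L would not establish retention. I will reserve untreated supernatant from each reactor sample, heat it in SDS sample buffer to dissolve any vesicles, and immunoblot it from a Tricine gel beside purified standards spanning 20 mg/L. Smaller bands may also flag degradation in the tank. I will apply the limit to this measurement, and rely on HPLC only if the two agree throughout the strong knockdown runs.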